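The logrank test can miss diet effects on worm lifespan

In fertile wild-type *C. elegans* at 25°C, some K-12-derived *E. coli* foods, including HB101 and HT115, extend mean lifespan by about 15% compared with the standard food, OP50. The survival curves separate early and converge later. The usual logrank test can miss this difference entirely, while the generalized Wilcoxon test detects it clearly in the same data. Reading a nonsignificant logrank result as evidence that the diets are equivalent, or that any effect must be small, can therefore make you dismiss a substantial effect.

The tests disagree because of when the worms die. Several *E. coli* foods change mortality mainly before day 10 of adulthood and little afterwards. Wilcoxon gives early deaths the most weight, whereas logrank lets later deaths dilute or cancel an early difference. This holds whatever kills the worms.

When you expect diets to differ mainly in early deaths, as with these foods, make Wilcoxon your primary test, and choose it before collecting data. It is less sensitive to late effects, so always report logrank too. A workable summary adds the Kaplan-Meier mean lifespan and the age at 75% mortality. To say how large an effect could be, give a confidence interval for the difference in means.

Wilcoxon's advantage is not universal. Both tests detect the shorter lifespan on BL21 compared with OP50, and on some strains with truncated lipopolysaccharide compared with their parent strain. Logrank is the more sensitive test in some comparisons involving mutant worms. The gain over OP50 is itself absent or reversed in some mutants with altered sensory signalling, and reportedly absent in at least one sterile mutant. The early pattern is unproven in other conditions, such as other temperatures, other bacterial species or killed food. Check the timing there, and in mutants, before choosing a test.

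To check, overlay Kaplan-Meier curves from existing data or from one parallel pilot of about 70–80 worms per diet. If they separate early and the gap has largely closed or reversed by about 75% mortality, prespecify Wilcoxon for new trials. If the gap persists or opens late, keep logrank as the primary test.

If you chose the test after seeing the curves, confirm the result in a new trial. Before calling two diets equivalent, replicate the comparison and require the confidence interval to exclude any difference that would matter to you.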